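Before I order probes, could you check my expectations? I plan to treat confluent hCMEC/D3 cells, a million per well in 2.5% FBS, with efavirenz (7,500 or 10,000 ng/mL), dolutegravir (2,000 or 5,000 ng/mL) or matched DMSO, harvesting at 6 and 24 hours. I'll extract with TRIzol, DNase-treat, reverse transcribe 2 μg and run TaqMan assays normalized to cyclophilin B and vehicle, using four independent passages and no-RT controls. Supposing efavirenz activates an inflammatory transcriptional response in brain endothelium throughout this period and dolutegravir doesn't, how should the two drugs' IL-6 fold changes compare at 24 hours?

The first thing I would weigh is toxicity. Your efavirenz doses are about 24 and 32 µM, and the dolutegravir doses about 5 and 12 µM. Both drugs bind albumin heavily, so 2.5% serum leaves a much larger free fraction than plasma does. Efavirenz can cause mitochondrial and ER stress in this range, and some cell loss at the top dose is possible. To overturn your comparison, though, it would need to destroy much of the monolayer or broadly shut down transcription within a day. That seems less likely than sublethal stress in a confluent culture. Detached cells are largely removed with the medium, and equal RNA input plus normalization compensates for modest losses. A look at the monolayers and RNA yields at harvest, ideally with a parallel LDH reading, would reveal a serious problem.

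I also considered cyclophilin B, because it is an ER protein whose transcript can rise under ER stress. That would make the efavirenz response look smaller, but it would have to rise as much as IL-6 to erase it. This abundant transcript is likely to move much less than an inducible cytokine, and its raw Ct values at fixed RNA input will show any substantial drift.

Finally, IL-6 mRNA is short-lived, so an early pulse could be gone by 24 hours. Under your assumption that the inflammatory response continues throughout, however, ongoing transcription should keep it elevated, even if it is below its 6-hour level.

So your expectation holds. At 24 hours, efavirenz should give an IL-6 fold change above one and higher than dolutegravir, which should stay near one at both doses. The higher efavirenz dose may give more induction, but the two are only a third apart and could easily look alike. IL-6 is a sensible probe to order.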